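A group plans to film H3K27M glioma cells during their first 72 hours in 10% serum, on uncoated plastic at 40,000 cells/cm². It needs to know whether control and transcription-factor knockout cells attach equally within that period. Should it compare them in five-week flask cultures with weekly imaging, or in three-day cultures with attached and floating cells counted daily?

A short observation invites concern, because whatever happens slowly can be written off as not happening. In yeast nearing stationary phase, a dye takes hours to reach the vacuole, for unknown reasons, and an early look misreports its destination. Gliomaspheres likewise flatten and die back in serum before controls may regrow. Tests of lasting stemness therefore need sphere counts at four to five weeks, with adherent cells, which can silence the factor, analysed apart.

That error, however, requires an early observation to stand in for eventual capacity. This group is asking about the first 72 hours themselves. Spheres may well appear a month later, but they cannot change how many cells had attached by day three. Use the three-day cultures, and compare the attached fraction between genotypes each day.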